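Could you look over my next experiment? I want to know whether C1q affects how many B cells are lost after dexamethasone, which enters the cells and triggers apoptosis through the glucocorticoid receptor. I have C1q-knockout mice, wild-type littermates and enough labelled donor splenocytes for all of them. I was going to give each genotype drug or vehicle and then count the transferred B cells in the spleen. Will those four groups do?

Yes, four groups will do. I would ask for more if your agent had to form complexes with circulating IgG before it could work. A knockout's antibodies can differ in amount or subclass, which can imitate the loss of an effector, and you would then give both strains a common batch of IgG. Dexamethasone acts on an intracellular receptor without any antibody partner, so that concern does not apply.

Go ahead with this plan.

1. Randomise age- and sex-matched littermates of each genotype to drug or vehicle.
2. Transfer equal numbers of cells from a single donor pool, and dose by body weight.
3. Harvest all groups at the same interval. Use counting beads and separate live from apoptotic cells, because C1q helps clear dying cells.
4. Express depletion as 1 − (live B-cell recovery after drug / mean vehicle recovery for that genotype).
5. Estimate the difference between genotypes with a confidence interval.

Clearly weaker depletion in the knockouts would support a contribution from C1q. If the genotypes look alike, the interval tells you how large an effect you could have missed.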